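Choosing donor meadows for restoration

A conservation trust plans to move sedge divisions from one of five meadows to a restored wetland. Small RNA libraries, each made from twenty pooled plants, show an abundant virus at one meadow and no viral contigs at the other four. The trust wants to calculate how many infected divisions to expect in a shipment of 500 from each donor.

This calculation needs prevalence, which the libraries cannot supply. Viral small RNA yield varies with virus abundance and host silencing, so a heavily infected meadow can look negative, however strong another meadow's signal is. Test all five pools by controlled RT-PCR, confirm the products by sequencing, and test each plant in every pool that amplifies. Multiply the fraction positive, and its binomial confidence limits, by 500. Until then, record the number infected as undetermined. Entering zero for the four meadows could send hundreds of infected divisions to the wetland.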